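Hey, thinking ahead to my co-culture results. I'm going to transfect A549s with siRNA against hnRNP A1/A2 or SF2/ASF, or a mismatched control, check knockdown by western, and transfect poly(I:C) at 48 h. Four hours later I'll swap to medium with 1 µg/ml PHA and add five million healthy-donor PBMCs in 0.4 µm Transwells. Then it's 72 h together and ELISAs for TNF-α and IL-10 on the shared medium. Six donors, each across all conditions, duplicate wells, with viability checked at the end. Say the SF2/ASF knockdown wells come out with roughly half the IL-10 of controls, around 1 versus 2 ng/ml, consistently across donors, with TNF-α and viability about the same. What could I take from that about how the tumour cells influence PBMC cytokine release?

A 0.4 µm Transwell keeps the cells apart but lets soluble factors through, so your ELISAs measure what both populations release. Could the stimulated A549s account for the difference themselves? They'd have to supply about 1 ng/ml of IL-10. Their response to poly(I:C) is mainly interferons, IL-6 and chemokines, with little TNF-α and little or no IL-10, whereas five million PHA-stimulated PBMCs readily reach nanogram levels. It's reasonable to attribute your signal to the PBMCs.

So you could conclude that SF2/ASF knockdown in poly(I:C)-treated A549s changes their soluble influence on PBMCs, roughly halving IL-10 accumulation without requiring contact. Similar TNF-α and viability argue against cell death or a general loss of activation, and the TNF-α to IL-10 ratio roughly doubles, suggesting a more inflammatory balance.

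Average the duplicates and analyse the six donors as paired log ratios. Conditioned-medium transfer and mixing would then help tell you whether knockdown removes an IL-10-promoting signal or adds an inhibitory one.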